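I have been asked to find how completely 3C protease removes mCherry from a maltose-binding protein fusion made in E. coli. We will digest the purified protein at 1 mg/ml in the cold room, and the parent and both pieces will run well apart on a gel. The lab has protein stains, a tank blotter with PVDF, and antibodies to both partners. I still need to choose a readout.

Overlapping bands would be the obvious nuisance, but these sizes separate cleanly. Less obvious is that I would be inferring numbers of molecules from the brightness of different polypeptides. Each handling or detection step can favour one over another, and the neglected one then looks rare despite forming a perfectly tidy band. If that were my released tag, I would call a useful digest a failure and waste protease repeating it.

With mCherry–YFP fusions, anti-mCherry blots can understate cleavage five- to ninefold relative to the other half. The evidence is sparse and concerns semi-dry transfer to nitrocellulose, and even there transfer is only the suspected culprit. With another partner and membrane, I have grounds to check but no known factor.

I have plenty of protein, so my main readout will be a Coomassie-stained gel, which skips transfer altogether. I will load equal amounts of digest and mock reaction and calculate 1 − U(digest)/U(mock), where U is the uncut band. That compares one species with itself, although it is imprecise at low cleavage and also counts nonspecific degradation.

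If we later want blots, I will probe these samples for each partner and calculate the fractions separately. I will accept the anti-mCherry ratio only if it agrees with both the partner blot and the stained gel.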